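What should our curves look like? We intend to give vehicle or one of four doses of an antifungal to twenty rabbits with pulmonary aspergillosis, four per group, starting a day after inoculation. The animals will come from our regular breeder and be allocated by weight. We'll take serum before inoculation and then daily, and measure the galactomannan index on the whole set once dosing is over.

Any prediction assumes a starting point, and your plan assigns the subjects before theirs is known. If a marker can be elevated independently of the experiment, some profiles will reflect that elevation whatever you do to them. They are then easily mistaken for nonresponse.

Your controls should start low and rise, and effective doses should blunt or reverse the rise. However, some rabbits have an index above 3 before infection and remain high, for reasons nobody has established. You may therefore see flat, high lines scattered among the groups, even at the best dose. Including them understates efficacy and tends to overstate the exposure needed, and subtracting the baseline is unreliable.

How common they are is uncertain, and your breeder's stock may have none. If a third were affected, though, each group of four would have a 41% chance of keeping two or fewer after exclusions.

To get curves that you can interpret, read the pre-inoculation values before allocating anyone. Screen during acclimatization, before any catheter surgery, with a cutoff chosen in advance. Start from 0.5 and check it against your uninfected rabbits. Confirm each positive with another bleed, and replace those that persist. At one-third prevalence, expect to screen about thirty to enroll twenty, but let the first batch guide the order. Assay again within a day before inoculation, and randomize when those results are back.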